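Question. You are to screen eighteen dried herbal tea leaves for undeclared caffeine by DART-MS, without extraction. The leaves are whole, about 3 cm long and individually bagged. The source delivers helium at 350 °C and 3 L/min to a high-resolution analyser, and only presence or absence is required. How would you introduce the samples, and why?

Model answer. Poor reproducibility of peak heights is the usual objection to DART, but it matters little when no concentration is wanted.

More important is that a brittle solid will stand in hot, moving gas, just upstream of an opening shared by every sample. Flowing gas carries off fragments as well as vapour, and fragments that lodge downstream go on releasing their contents.

A dried leaf held bare in forceps can scorch and shed even though it is whole. Crumbs from a caffeinated leaf could then make later leaves test positive.

Leaves therefore need containing, just as powders do. Wearing gloves, fold a 7 cm disc of cellulose filter paper in half twice, put 10 mg of leaf in the tip, and clamp it shut without glue or staples. Fix the tip on the gas axis, with source and inlet 3 cm apart, and expose it for 30 seconds. The paper retains solids while desorbed caffeine passes through. Run an empty cone first and after each strong positive.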